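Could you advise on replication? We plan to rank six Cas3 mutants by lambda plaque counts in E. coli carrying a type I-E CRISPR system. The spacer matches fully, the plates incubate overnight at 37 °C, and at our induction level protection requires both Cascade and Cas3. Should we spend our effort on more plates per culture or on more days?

Before counting replicates, I would ask whether a test of the final outcome can see the component you are changing. If a second mechanism delivers that outcome, a broken component looks healthy however often you measure it. A protein with two contacts on its partner, for instance, can lose one and still pass a binding test. Likewise, type I-F1 Cascade suppresses M13 by binding alone, concealing dead nucleases.

That requires protection to survive without the nuclease, and yours does not. Loss of Cas3 function will therefore bring plaques back, so your assay is suitable.

Choose more days. Run at least three independent experiments from fresh cultures, each including all six mutants, wild type and a non-targeting guide. Divide each titre by that day's non-targeting titre, and compare the log ratios.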